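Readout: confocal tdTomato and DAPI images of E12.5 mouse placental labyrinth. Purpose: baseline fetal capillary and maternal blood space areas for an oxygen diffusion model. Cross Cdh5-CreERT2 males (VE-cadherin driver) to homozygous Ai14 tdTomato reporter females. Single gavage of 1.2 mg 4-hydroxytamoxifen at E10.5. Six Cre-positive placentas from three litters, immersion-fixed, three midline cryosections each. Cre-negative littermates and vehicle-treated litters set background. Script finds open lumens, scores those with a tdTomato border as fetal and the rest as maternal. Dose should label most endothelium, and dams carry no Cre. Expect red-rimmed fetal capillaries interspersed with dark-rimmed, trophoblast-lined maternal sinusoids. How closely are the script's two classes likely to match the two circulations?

The script needs red to mean fetal vessel and dark to mean maternal space, so let's see how either could fail. The dams have no Cre, which rules out labelled maternal cells, and your controls cover autofluorescence and recombination without tamoxifen. Incomplete labelling would put some fetal capillaries in the maternal class, though with most endothelium labelled that should be a minority. Could a neighbouring capillary lend a sinusoid its red rim? At E12.5 the intervening trophoblast is generally several microns thick, so confocal imaging should mostly separate them.

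Then there's the sinusoid's own lining. Cdh5 works as a vessel marker in most organs because the cells lining blood spaces there are endothelial. Here trophoblast does that job, and trophoblast in contact with maternal blood can adopt endothelial features, including VE-cadherin expression. It also comes from the conceptus, so it carries the father's CreERT2 and the mother's reporter, just as fetal endothelium does. Having Cre-free dams offers no protection against that.

I don't know how active this transgene is in labyrinth trophoblast at E10.5, but Ai14 turns even modest Cre activity into permanent, bright labelling. And in a syncytium, a few recombined nuclei could spread tdTomato along a long stretch of border. Neither control would reveal this, because it would depend on both Cre and tamoxifen. Maternal spaces would be scored as fetal, inflating one area at the direct expense of the other and distorting your diffusion model.

So I wouldn't count on a close match, and the main risk is substantial overcalling of fetal space. I'd stain these placentas for MCT1, which marks the maternal-facing syncytial layer, and assign lumens by which side of that layer they lie on. Then I'd check a subset against the DAPI-positive nucleated fetal red cells before any areas go into the model.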